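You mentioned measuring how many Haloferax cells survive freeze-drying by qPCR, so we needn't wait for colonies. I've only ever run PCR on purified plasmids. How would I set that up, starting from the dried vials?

The method is viability qPCR with propidium monoazide (PMA). The dye enters damaged cells and, under blue light, binds permanently to their DNA and blocks amplification, so you count intact cells. High salt weakens it, and the cells' protein coat (S-layer) may hinder entry, so validate it on spare vials first.

Rehydrate at least three vials in a measured volume of your medium's salt base, usually 18% salt water. Never use water or PBS, which lyse Haloferax. Spin at about 6,000 g for five minutes and resuspend in the same salts to an OD600 near 0.1, recording all dilutions. Process an equivalent undried sample too, ideally on the day of drying.

In your pilot, also try resuspending gently in 2 M NaCl, 25 mM KCl and 15% sucrose, which supports the cells at lower salt. Add EDTA to 5 mM for ten minutes to disaggregate the S-layer, and check microscopically that live cells become spheres. This Halobacterium recipe needs validating for Haloferax, especially dried survivors, since damaging them would understate survival.

Split each sample into two 200 µl portions in clear tubes. Add PMA to one at 50 µM, leave both dark for ten minutes, then expose them to blue LEDs at about 465 nm for fifteen, keeping them cool and mixing occasionally. Pellet and extract with a genomic DNA column kit, which also removes the salt. The DNA can now be frozen.

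The qPCR is much like your plasmid PCR, read by fluorescence. Use triplicate 20 µl SYBR reactions with 2 µl DNA and 300 nM primers targeting about 580 bp of a single-copy gene, since short targets can escape PMA even after EDTA. Follow the mix's cycling instructions for 40 cycles, allowing enough extension for that length, and add a melt curve. Include no-template controls and a tenfold genomic DNA dilution series, aiming for 90 to 110% efficiency.

Survival is the PMA-treated copy number after drying divided by that before, per original culture volume. The no-dye portions show total DNA recovered, but using them as the denominator misses cells that lysed.

For validation, live cells should shift by under about one cycle with PMA, and killed cells (80°C for 15 minutes) by eight or more, ideally ten. Use whichever preparation passes. If the killed shift stays small, try two PMA rounds or longer illumination. Plate the first batch alongside, before any EDTA, because intact cells aren't always viable and Haloferax genome copy number varies with growth phase. If the two disagree badly, use colony counts.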